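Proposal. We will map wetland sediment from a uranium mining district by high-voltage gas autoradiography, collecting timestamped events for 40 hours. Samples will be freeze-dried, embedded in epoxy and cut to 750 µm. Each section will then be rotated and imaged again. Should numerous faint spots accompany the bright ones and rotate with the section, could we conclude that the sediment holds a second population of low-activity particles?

Review. The faint objects would be identified only by how they look and by belonging to the specimen. Material trapped during preparation can meet both conditions without being the structure sought. In gel imaging, for instance, droplets caught inside pores are really there, but software mistakes them for pore walls and underestimates diameters.

The trapped material here is air. In sections thicker than about 100 µm, surface pockets can yield weak hotspots with no radioactivity, probably from charging and discharge. Your second population could consist partly or wholly of bubbles.

Rotation cannot exclude this, since pockets turn with the section, and adding spectra would not settle it. Please plot each spot's counts in about 25 equal time bins, retaining the start of the run. Particles stay level, pockets tend to increase for 4–10 hours before flattening, and dust or electronic artifacts tend to decline. Claim a second population only if the faint spots have enough counts to show steadiness, and seek confirmation by elemental mapping.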